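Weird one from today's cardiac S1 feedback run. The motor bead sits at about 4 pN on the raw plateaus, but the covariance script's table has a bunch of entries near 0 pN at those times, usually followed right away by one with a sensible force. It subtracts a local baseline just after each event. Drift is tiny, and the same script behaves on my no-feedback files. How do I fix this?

The script is most likely splitting single attachments in two. Under feedback, the covariance can rise for a few milliseconds while myosin is still bound, possibly because a conformational change moves both beads together. The first fragment then takes its "baseline" from the 4 pN plateau and comes out near zero, while the last gets a true baseline and a sensible force. That also fits your no-feedback files being fine.

Overlay the event boundaries and baseline windows on the motor force and covariance for ten bad pairs.

- If both entries share one continuous plateau, it's splitting. Use separate thresholds for entry and exit, near the bound and unbound covariance peaks of the feedback data. Spikes can still reach the unbound peak, so also merge entries when the gap is shorter than twice the covariance window and the motor force doesn't return to baseline. Require both, because duration alone would join real rebindings. The limit is a working rule, so check that your fits hold as you vary it.
- If the first entry ends at a real detachment but its baseline sits at the top of the falling force, the loop hasn't relaxed yet. Delay the baseline by three to five decay time constants, measured from isolated events.
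- If the force falls but the baseline window catches the next plateau, you have quick rebinding. Keep the events separate and use the nearest clean baseline.

In all three cases, take baselines only where the covariance is high and the motor force has settled. With so little drift, the median of long unbound stretches over a few seconds will do. If the covariance peaks overlap too much, lengthen the window, at the cost of the shortest events. If the plateaus ring, lower the gain next run.

Don't just delete the zero rows, because splitting also shortens the lifetimes of their sensible-looking partners and inflates your detachment rate under load. Merge first, then discard events shorter than twice the window and recalculate force and duration from the raw trace. Note the fraction merged and rerun a no-feedback file, which should barely change.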